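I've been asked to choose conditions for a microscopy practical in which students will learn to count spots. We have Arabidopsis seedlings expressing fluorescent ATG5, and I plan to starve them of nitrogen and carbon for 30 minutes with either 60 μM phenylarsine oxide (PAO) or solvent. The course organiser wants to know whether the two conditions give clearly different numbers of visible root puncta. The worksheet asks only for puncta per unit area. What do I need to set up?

A hasty write-up would label my graph "ATG5 recruitment", which is more than a count can show. In starved Arabidopsis roots given PAO, tagged ATG5 forms far fewer puncta and looks cytosolic, yet it accumulates in the crude membrane pellet. If I had to name the blocked step, I would need to fractionate matching roots and measure ATG8 lipidation separately.

But the worksheet asks only for puncta per unit area. However much ATG5 would pellet, the number of spots a student can see stays the same. Imaging measures exactly what the organiser wants, so my effort should go into making the count fair.

First, I'll take seedlings of the same line and age and assign them at random to PAO or an equal amount of solvent. I'll stagger their transfers into starvation medium so that each reaches the microscope at 30 minutes.

Next, I'll image the same root zone and cell layer throughout, keeping the objective, laser power, gain and pinhole fixed. I'll choose fields in transmitted light so that bright spots don't attract me to them.

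Then I'll code the filenames and apply one size and brightness rule to every image. This matters most, because a threshold that drifts between groups could create a difference by itself.

After that, I'll divide each count by the area examined and average the fields within each root, since neighbouring fields aren't independent samples. I'll repeat the procedure with separately grown batches and plot the values for each root by batch, which will show whether a class can expect a clear difference on the day.

I'll book the confocal, go ahead with imaging alone and label the axis "visible ATG5 puncta per unit area".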